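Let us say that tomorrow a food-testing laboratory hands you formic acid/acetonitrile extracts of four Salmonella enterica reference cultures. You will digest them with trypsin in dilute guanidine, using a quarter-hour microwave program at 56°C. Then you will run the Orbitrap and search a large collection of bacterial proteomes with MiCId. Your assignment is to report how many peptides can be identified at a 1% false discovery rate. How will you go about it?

Most of you would leave the missed-cleavage box at two, and you would lose more than half your answer. This digest leaves plenty of peptides with three, four or five sites uncut. Type five in that box and you can expect two to three times the peptides at the same error rate. Would three be a sensible compromise? It still gives away about a third.

Now, you may think you would spot the trouble in your results. But where would you see it? The program never scores a sequence over the limit. Every peptide on your list has two missed cleavages or fewer because you required that.

So make the program show you. Let in peptides up to 6,000 daltons, and check that your length and charge settings let them in too. Take one representative file and search it at two, three, four and five, touching nothing else. Count peptides, since proteins may not follow suit. For tomorrow's extracts, work at five, and move higher if that count has not stopped growing.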